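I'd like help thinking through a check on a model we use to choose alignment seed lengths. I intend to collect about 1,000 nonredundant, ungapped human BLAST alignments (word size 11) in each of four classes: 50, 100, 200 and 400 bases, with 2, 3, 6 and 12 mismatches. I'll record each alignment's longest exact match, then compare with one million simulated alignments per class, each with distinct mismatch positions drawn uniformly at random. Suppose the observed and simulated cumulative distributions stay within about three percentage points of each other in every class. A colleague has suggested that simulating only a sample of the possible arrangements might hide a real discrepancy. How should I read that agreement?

Let's first size the error from sampling arrangements. With a million independent draws, the standard error at any point on the cumulative curve is at most 0.05 percentage points, and the whole curve should lie within about 0.14 points of the exact one with 95% confidence. That holds however many arrangements exist. It is about twenty times smaller than our three-point gap. The observed side dominates the uncertainty, since 1,000 alignments give a corresponding band of roughly four points.

Now we ask what BLAST relies on. It was built to find related sequences that share an exact word, so it could silently discard alignments whose mismatches break up every seed. Can that happen here? With 50 bases and two mismatches, 48 matches fall into at most three runs, so the longest is at least 16. For the other classes, the same argument gives 25, 28 and 30. Every possible arrangement contains an 11-base match, so the seed requirement excludes none.

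The uniform model, in turn, assumes that mismatches have no preferred positions. Human sequence has CpG hotspots and conserved stretches, and BLAST trims mismatches from alignment ends. These effects are real, but they are already in our observed curves, and nothing in the simulation was fitted to absorb them. Had they shifted the longest-match distribution substantially, we would have seen it.

So we should read the agreement as real support for the model. The differences are within ordinary sampling noise, and enumerating every arrangement would not change the conclusion. For ungapped human alignments of these lengths at 96–97% identity, we can use it to predict the fraction containing an exact seed of a given length to within a few percentage points. More divergent or gapped alignments, or very small miss rates, would need their own check.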